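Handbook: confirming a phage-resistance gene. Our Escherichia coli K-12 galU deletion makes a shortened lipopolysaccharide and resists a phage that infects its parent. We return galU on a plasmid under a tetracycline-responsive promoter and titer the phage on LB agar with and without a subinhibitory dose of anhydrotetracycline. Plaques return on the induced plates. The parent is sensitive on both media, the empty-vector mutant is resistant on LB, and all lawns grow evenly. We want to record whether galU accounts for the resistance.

1. Score the returning plaques as complementation by galU. Rescue on induction is doubtful when the inducer is a sugar, because the sugar itself can reverse a sugar-metabolism defect. Anhydrotetracycline supplies no sugar, so that problem does not arise here.
2. Divide the complemented strain's titer by the parent's titer on the same medium. This efficiency of plating shows how complete the rescue is, with values near one indicating full recovery.
3. Record the inducer dose and the routine empty-vector result, so that others can repeat the test, and proceed.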